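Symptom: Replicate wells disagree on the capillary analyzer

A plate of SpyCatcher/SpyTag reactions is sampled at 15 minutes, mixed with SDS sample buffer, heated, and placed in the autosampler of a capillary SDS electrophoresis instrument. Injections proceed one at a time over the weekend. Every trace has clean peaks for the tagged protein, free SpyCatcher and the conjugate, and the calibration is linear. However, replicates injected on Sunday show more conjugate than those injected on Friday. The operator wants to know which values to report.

Possible cause: The partners may still be coupling in the autosampler. Heating in SDS does not necessarily inactivate SpyCatcher permanently, possibly because a portion refolds. A queue is a form of storage, and each well holds both partners until it is injected. Clean peaks and linear calibration say nothing about when a bond formed.

What to do:

1. Treat all queued values as upper bounds on coupling at 15 minutes. Do not average across the weekend or reheat the plate, because heat will not reverse the bond.

2. Repeat the reactions with the instrument ready. Space their starts to match the injection cycle, so that each reaches 15 minutes just before its turn.

3. Add SDS buffer to each, heat for five minutes at 95 °C, and inject without delay. Alternatively, have all reactions end together and run them straight away on a slab gel.

4. Run an equal amount of unreacted tagged protein. Report 1 − U/U0, using the free tagged protein's peak area in the reaction as U and in the reference as U0.

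5. To find out whether queuing is usable, inject part of an incomplete reaction immediately and the remainder after the longest queue, at the actual tray temperature. Do this in replicate.

6. Heat each partner alone in SDS, combine them at the normal concentrations, and inject both immediately and after that same delay. A conjugate peak demonstrates coupling after denaturation.

7. Permit queuing only when prompt and delayed results match within replicate scatter and the control has negligible conjugate. Adding a large excess of free SpyTag peptide before heating may help, but it is an untested precaution that needs these same checks.

Evidence for this effect is sparse and concerns the original pair in gel samples. Its speed is unknown, so use your own controls to confirm the diagnosis, and do not attempt a numerical correction.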